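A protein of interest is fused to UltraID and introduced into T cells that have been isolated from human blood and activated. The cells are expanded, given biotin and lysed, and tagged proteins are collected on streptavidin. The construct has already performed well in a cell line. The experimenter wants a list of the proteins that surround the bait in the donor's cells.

Consider where the signal comes from. Streptavidin captures naturally biotinylated carboxylases, proteins tagged during culture, and proteins tagged after biotin is added. Ignoring turnover:

Signal ≈ background + labeling rate × time.

The rate depends on how much biotin reaches the ligase. Proliferating T cells need biotin for their own enzymes and may compete for it, although that explanation is unproven. Whatever the cause, the cell-line recipe of 50 µM for 10 minutes can leave the second term undetectable.

Adding more enzyme risks overexpression artifacts. Lowering background by withholding biotin can stress T cells. That leaves supply and time, so raise both: keep the normal medium and begin with 500 µM biotin for 16 hours at 37°C, or about 2 hours when timing matters. Wash well before lysis.

Because longer labeling also tags more bystanders, include an UltraID-GFP control and cultures without added biotin. The equation cannot supply an optimum, so cross 50 and 500 µM with 2 and 16 hours, and adopt the mildest condition giving clear, bait-specific signal.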